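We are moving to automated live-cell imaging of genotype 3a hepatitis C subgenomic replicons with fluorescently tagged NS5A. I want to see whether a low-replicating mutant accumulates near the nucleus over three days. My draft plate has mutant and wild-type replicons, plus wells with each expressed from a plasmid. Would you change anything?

Add two unrelated 3a mutants whose replication and NS5A are equally reduced at the times you compare. Such controls distinguish S225A, which clusters in at least one isolate, from general impairment, since similarly weakened P315A stays dispersed. That may not carry over to 3a, and labs' findings already diverge, so establish your matches afresh.

Plasmid wells cannot substitute, because some mutants cluster there without clustering in replicons. Check whatever they show against the replicon wells, scoring similarly bright cells blind. Call the accumulation mutation-specific only if both added controls lack it.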